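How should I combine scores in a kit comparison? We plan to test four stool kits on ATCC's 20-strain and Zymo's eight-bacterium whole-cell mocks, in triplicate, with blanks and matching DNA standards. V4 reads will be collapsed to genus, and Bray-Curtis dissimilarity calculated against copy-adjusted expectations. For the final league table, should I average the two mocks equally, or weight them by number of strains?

People often worry about spurious sequence variants inflating such scores, but collapsing to genus largely deals with that.

Either average assumes that both references are informative before you have checked. If one departs from its stated value whatever method is used, differences on it may reflect responses to that peculiarity. Pooling hides this, and can overturn a sensible order from the other reference.

Your ATCC mix is the likely offender. Its Bacillus, nominally around 6%, can pass 30% with kits that recover Zymo's mock and agree on stool. There is no established explanation, and lots may vary. Weighting by strains would give it about 70% of the vote, possibly promoting a kit just for yielding less Bacillus.

Use your two mocks to check each other first, because a whole-cell product can miss its composition for reasons unrelated to kit quality. Lay out observed-to-expected genus ratios separately for each. Look for DNA within about 1.5-fold and cells within about threefold. If both mocks are interpretable, an equal average is reasonable. If all four kits recover Zymo's but severely distort ATCC's in the same way, publish the ATCC profiles separately and give them zero weight in the table.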